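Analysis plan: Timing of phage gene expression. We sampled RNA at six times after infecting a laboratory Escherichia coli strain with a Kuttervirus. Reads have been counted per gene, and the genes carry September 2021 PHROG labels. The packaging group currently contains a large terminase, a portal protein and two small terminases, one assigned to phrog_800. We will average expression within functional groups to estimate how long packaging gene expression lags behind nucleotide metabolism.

Group membership will be verified before averaging, because a misfiled kinase could make packaging appear to start early. The duplicate small terminase is suspect: in Kuttervirus, phrog_800 lies apart from the terminase pair, among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. We will search all profiles against pdb70 (probability above 80%, E-value below 1e-3), inspecting coverage and neighbors. If both support a kinase, we will move the gene to nucleotide metabolism regardless of its PHROG score, documenting the change as putative. If unresolved, it will enter neither average.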